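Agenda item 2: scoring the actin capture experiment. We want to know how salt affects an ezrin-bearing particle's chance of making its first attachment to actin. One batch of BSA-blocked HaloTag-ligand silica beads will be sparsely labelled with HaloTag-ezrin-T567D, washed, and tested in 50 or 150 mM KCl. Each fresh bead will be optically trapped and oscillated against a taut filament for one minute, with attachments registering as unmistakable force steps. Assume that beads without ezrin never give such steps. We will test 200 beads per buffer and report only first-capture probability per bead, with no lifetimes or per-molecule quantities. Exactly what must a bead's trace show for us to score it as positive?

With sparse labelling, some of our beads will carry no ezrin, some one molecule and a few more than one. The HaloTag bond is covalent, so washing removes free protein while leaving coupled ezrin in place, and 150 mM KCl shouldn't strip it off. Because we split one batch, both buffers receive the same mixture on average. Empty beads lower the capture probability, but they are a legitimate part of a quantity reported per bead.

Each bead then enters the trap and meets the filament for a minute. Its ezrin may face away or never reach actin, and that trace will look just like one from an empty bead. We don't need to tell these apart, since neither bead captured. Discarding silent beads as presumably unlabelled would select on the very outcome we're measuring, so they stay in the count.

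When attachment does happen, we see an unmistakable force step. We might be tempted to demand a second as confirmation, but beads without ezrin never give steps, so there is no such false positive to remove. Moreover, after the first pull, the ezrin might stay bound, be damaged or rotate out of reach. Requiring repeats would mix release and rebinding, both potentially sensitive to salt, into a measurement of first capture.

The same logic covers how the event ends. Release in several steps could mean several molecules were attached, and a bead that never lets go gives no complete lifetime. Those would matter for single-molecule kinetics, but each bead has already made its first attachment. Using a fresh bead each time also keeps that history out of the next trial.

We score a bead as positive if its trace shows at least one unmistakable force step during its one-minute test. It counts once, with no requirement for repeat binding, minimum duration or single-step release. We report positives out of all 200 beads in each buffer. Given the stated assumption, we can be confident in that rule as it stands.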